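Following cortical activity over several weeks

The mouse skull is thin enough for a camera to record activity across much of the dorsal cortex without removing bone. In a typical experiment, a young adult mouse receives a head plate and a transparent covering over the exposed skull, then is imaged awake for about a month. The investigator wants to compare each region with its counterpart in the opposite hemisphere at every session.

Make the covering from Norland Optical Adhesive 61 (NOA61) under glass. It stays liquid until exposed to ultraviolet light, so defects can be removed first. Cyanoacrylate and methacrylate cements set by themselves and tend to leave permanent blind patches, each spoiling a left-right comparison.

Glue the plate to clean, dry bone, keeping the field free, and wait ten minutes. Place a little NOA61 centrally, remove bubbles, and lower a coverslip about 10 mm across and 0.15 mm thick. Fill from the edges. Most importantly, inspect under magnification and remove every remaining bubble. Shield the eyes and cure until solid, typically two to five minutes at 310–330 nm. Test the lamp on a spare drop beforehand, because prolonged curing heats tissue. Cap the window before cementing around the plate.

Omit chemical pretreatment. EDTA adds no measurable vessel visibility, and urea/detergent clearing usually deteriorates within weeks.

Evidence is limited to young adults over four weeks, and laboratories report mixed results. Check your own windows on surgery day and weekly, tracking vessel visibility and the fraction obscured.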